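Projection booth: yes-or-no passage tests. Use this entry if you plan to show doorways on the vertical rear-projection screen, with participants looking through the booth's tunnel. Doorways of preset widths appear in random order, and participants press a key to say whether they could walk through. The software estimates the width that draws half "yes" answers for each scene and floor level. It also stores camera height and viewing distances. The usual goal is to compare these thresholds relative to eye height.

1. Book time to measure every participant's perceived eye level in each scene at each floor. On a screen viewed through a tunnel, it can depart widely from the vanishing point and shifts up with a raised floor, so the stored geometry need not give experienced eye height.
2. After the keypress trials, show a 90 cm doorway and keep the participant in place, so that both tasks share one viewing geometry.
3. Collect six to ten placements of a thin horizontal line at eye level per condition. Begin half at each of the top and bottom edges to balance starting effects.
4. Mix the scene order and add blank-screen trials, which reveal bias present without a scene.
5. Measure the mean placement's height h above the current doorway base on the screen. Multiply by simulated doorway distance and divide by screen distance, which converts h to subjective eye height in scene units.
6. Divide each threshold by this height and, separately, by camera height minus floor rise. Report both ratios with confidence intervals for within-person comparisons, so readers can see whether the denominator changes the conclusion.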